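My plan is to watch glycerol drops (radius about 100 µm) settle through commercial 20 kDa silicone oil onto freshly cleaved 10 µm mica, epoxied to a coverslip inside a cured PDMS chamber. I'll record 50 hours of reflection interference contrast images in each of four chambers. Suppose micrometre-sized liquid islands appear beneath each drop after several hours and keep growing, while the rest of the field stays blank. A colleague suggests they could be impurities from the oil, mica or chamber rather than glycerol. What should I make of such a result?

I would start with what each source could supply. A drop holds about 4 nanolitres, while an island a few micrometres wide holds roughly a femtolitre or less, so the drop cannot run out. Trace impurities in the oil or PDMS could also supply femtolitres, so quantity alone does not answer the colleague.

Location is more telling. The oil, mica and chamber are common to the whole field, and with a rough diffusivity of 10⁻¹¹ m²/s, a small solute travels about a millimetre in a day. Contaminants should therefore appear widely. To explain this result, they would have to condense only beneath every drop and keep accumulating there. The drop presses with only a few hundred pascals, far too little to change their solubility appreciably, and the thin gap restricts supply from outside. Residues on the mica might provide nucleation sites, but would hardly sustain growth.

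Can glycerol arrive fast enough? At roughly 10 µm/s, the drop settles within minutes, after which the film drains more slowly. Once the gap is 10 to 100 nm, dissolved glycerol crosses it in a millisecond or less. Even an assumed solubility of ten parts per million, with a driving concentration difference of only 0.1 to 1 percent of that, delivers roughly tens of nanometres of liquid per hour. That fits delayed, local growth.

I also wonder about water, since PDMS is permeable and glycerol is hygroscopic. The drop could take up appreciable moisture within hours, and the islands would share it. But ambient water alone should not select the drop's footprint, so this affects composition more than origin.

I would read the islands as glycerol, probably containing some water, that has diffused through the oil film and condensed on the mica. The blank surroundings and continued growth make impurities an unlikely explanation, although the images do not establish chemical purity.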